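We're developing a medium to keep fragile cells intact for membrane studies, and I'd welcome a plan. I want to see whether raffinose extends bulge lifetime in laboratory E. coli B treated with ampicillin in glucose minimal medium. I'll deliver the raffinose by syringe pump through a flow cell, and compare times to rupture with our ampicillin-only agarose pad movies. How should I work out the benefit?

Your raffinose cells experience flow, while your reference cells don't. In MG1655 in LB with cephalexin, perfusion alone lengthens average bulge lifetime, probably because detached bulges persist without growing. This isn't established for your drug and medium, but assume the flow cell may shift lifetimes. From the outset, include a run with the same flow cell, pump rate, ampicillin and medium switch, without raffinose. If its bulges outlast those on pads, try scoring detachment separately. Report the benefit as mean lifetime with raffinose minus mean lifetime in that flow-only run.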